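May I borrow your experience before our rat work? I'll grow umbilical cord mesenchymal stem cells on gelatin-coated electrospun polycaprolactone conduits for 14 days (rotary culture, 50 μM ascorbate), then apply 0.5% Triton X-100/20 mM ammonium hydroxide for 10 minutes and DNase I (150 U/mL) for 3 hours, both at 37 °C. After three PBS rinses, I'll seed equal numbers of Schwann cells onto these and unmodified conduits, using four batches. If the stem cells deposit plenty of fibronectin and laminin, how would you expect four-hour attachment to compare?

Triton dissolves lipid membranes, and the dilute ammonium hydroxide helps lyse the cells and clear their contents. DNase then digests the sticky DNA left behind. Assembled matrix behaves quite differently from those targets: fibronectin fibrils are largely insoluble in mild detergent, and after two weeks with ascorbate they should be tied into a collagen-containing network along with the laminin.

Could the treatment still strip off the proteins you want to test? It would have to remove or denature most of them, since cells need only a thin adhesive layer. I'd worry about that with prolonged SDS, trypsin or strong alkali, but ten minutes in a non-ionic detergent and 20 mM weak base is a standard way of leaving cell-derived matrix behind. The DNase step is longer, but it doesn't target protein. You'll lose some loosely bound material there and in the rinses, yet with plentiful deposition there should be ample left.

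So the Schwann cells will meet laminin and fibronectin, both of which they bind readily through integrins. Your comparison conduits offer either polycaprolactone, which is poorly adhesive, or gelatin, which gives some grip and would narrow the gap. Four hours is too short for division to contribute much, so the counts will reflect attachment.

I'd expect more cells attached to the matrix-modified conduits, with better spreading and earlier process extension. The size of the advantage will vary among your four batches, but the direction should be consistent.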